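A control plate with no colonies is the detail I remember from today's reading. Yeast DNA repair is scored as colonies from cut DNA divided by colonies from an intact circle. In mutants short of the enzyme Pif1, the circle itself can fail, probably because it carries telomere repeats. A low count exaggerates repair.

Something similar affects bacterial gene activity measured against a standard promoter. Activated LuxR, a regulatory protein, can repress the standard by an unknown route, inflating everything compared with it. Both scores improve because the comparator suffers.

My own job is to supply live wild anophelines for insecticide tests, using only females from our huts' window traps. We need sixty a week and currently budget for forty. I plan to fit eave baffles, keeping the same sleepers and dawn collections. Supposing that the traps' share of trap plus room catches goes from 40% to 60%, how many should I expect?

Sixty is tempting, but assumes an unchanged total. That total is my control plate, and baffles may depress it, perhaps by admitting fewer mosquitoes. If it drops from a hundred to about sixty-seven, I still get forty.

So the higher share can't predict my supply or show diversion. Experience elsewhere is mixed, and I'll check before promising anything. I'll rotate open and baffled eaves, comparing trap, room and total counts per hut-night with intervals that allow for hut, sleeper and date. My forecast will be the baffled trap count multiplied by the available hut-nights.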